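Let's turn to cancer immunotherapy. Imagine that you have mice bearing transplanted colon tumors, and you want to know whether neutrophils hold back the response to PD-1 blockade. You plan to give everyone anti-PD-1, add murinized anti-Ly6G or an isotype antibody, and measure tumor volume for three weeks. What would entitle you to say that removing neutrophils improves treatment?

You would have to know what else your antibody changed, and a plot with no neutrophils on it won't tell you. Give this reagent to mice whose skin is inflamed by the phorbol ester TPA, and neutrophils all but disappear while blood monocytes go up. Does that happen in your tumor model? You have to look.

So count both cell types, in blood the day after each dose and in the tumor at the end, against your isotype group. Find the neutrophils with markers other than Ly6G. And use counting beads. When half this class walks out, the front row becomes a bigger share of the room without gaining a single student.

If depletion is thorough and monocyte numbers clearly hold steady, carry on. If they rise, do the experiment again with the original rat 1A8 and its own control. It is a weaker depleter, and mice can make antibodies against it, so check that the final tumors really have lost most of their neutrophils and that monocytes stayed put.

Then lay the results side by side. If both valid regimens improve the response, make your claim. If only one does, hold the claim and remove neutrophils another way.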